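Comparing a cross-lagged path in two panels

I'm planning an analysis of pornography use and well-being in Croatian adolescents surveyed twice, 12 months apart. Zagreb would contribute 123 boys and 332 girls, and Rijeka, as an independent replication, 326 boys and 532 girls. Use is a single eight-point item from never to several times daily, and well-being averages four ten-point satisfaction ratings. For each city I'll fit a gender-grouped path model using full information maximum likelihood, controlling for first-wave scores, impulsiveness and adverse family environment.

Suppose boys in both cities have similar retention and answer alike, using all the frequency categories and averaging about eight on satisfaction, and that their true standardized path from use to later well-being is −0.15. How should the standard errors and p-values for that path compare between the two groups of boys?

The Zagreb boys' standard error should be about 1.6 times the Rijeka boys', so Zagreb will usually give the larger p-value. Both estimates should centre on −0.15, but Rijeka will probably reach significance, while Zagreb has about an even chance.

With the same model and similar variances and retention, standard errors scale inversely with the square root of sample size, and √(326/123) is 1.63. If first-wave well-being and the other predictors explain around 30% of later well-being, and use is only modestly correlated with the covariates, the standard errors will be roughly 0.08 in Zagreb and 0.05 in Rijeka. An estimate of exactly −0.15 would then give z near 1.9 and p near 0.06 in Zagreb, against z near 3 and p near 0.003 in Rijeka. That corresponds to power of roughly 45–50% and 85–90%. If your counts include boys missing a wave, both standard errors will be somewhat larger, with about the same ratio.

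Satisfaction averaging eight out of ten will probably be skewed, which makes robust standard errors sensible, but both cities share that distribution, so it won't change the comparison. The girls add essentially no precision to the boys' path as long as parameters are estimated freely by gender.

A significant path in Rijeka alongside a nonsignificant one in Zagreb would therefore be an ordinary result of identical effects, occurring roughly four times in ten or a little more. Judge replication from the two estimates and their confidence intervals, and test the difference directly by constraining the path to be equal across cities. That difference has a standard error of roughly 0.09, so gaps of 0.1 will often arise by chance.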